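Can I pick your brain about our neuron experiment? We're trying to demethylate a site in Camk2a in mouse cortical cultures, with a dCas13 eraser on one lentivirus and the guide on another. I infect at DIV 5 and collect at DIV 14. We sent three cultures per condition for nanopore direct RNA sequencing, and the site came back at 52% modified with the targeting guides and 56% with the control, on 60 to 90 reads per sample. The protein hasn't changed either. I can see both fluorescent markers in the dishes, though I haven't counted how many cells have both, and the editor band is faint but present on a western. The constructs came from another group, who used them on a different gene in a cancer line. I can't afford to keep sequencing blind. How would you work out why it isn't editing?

I'd first suspect that too few neurons have both the guide and enough editor. Large editor lentiviruses often have low titres, and your band is faint. At that read depth, 52% versus 56% is within noise, but complete editing in a tenth of the neurons would look much the same.

I'd work through it in this order:

1. Count double-positive neurons, and stain for the editor's tag and MAP2, since a marker doesn't guarantee editor expression and the western could reflect glia. If fewer than about 70% have both, concentrate the editor virus and titrate it on neurons. If expression is weak from CMV, switch to synapsin or another promoter that works well in neurons.
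2. Check localisation in the same stain. Mature Camk2a mRNA is largely cytoplasmic and dendritic, so a nuclear editor has only a brief chance to act. If yours is nuclear, try a version with an export signal.
3. Test the guides, which are unproven on this target. Confirm that they are antisense to the mouse transcript and have the right scaffold, then screen four to six within about 100 nt of the site. If your eraser is dLwaCas13a on a short linker to the ALKBH5 catalytic domain, make two or three of them cover the methylated A, since that construct may not reach it from a flanking guide. Neuro-2a cells cotransfected with a Camk2a fragment make this cheap, provided the reporter is methylated at that site.
4. Run the other group's validated guide in their cell line alongside. If that fails too, sequence the editor plasmid before making more virus.

Use SELECT for all this screening, normalised to a nearby unmodified A. RNA from cells treated with the METTL3 inhibitor STM2457 will show whether it detects a loss at your site. Return to nanopore only once you have a reproducible shift, and don't judge editing by protein, which may not change even after demethylation.

If delivery stays limiting, put the guide on the editor vector if size permits, or move to a smaller Cas13. If delivery is good and every guide fails, try swapping between ALKBH5 and FTO.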